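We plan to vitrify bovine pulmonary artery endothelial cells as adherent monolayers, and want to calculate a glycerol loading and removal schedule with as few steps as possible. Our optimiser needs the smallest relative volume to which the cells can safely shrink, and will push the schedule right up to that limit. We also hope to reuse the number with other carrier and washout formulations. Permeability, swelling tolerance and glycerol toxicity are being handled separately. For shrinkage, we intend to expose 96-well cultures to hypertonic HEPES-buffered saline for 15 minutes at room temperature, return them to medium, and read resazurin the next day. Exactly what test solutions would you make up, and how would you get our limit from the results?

The optimiser will run right up to this limit, and the number is meant to carry over to other formulations, so it has to reflect shrinkage and not the particular solute causing it.

Concentrating the saline would shrink the cells, but it would also raise external ionic strength, and salt entering during exposure could cause injury on return to medium. Sucrose added to isotonic saline avoids most of that and resembles a typical washout solution. However, a sucrose curve alone cannot show that volume is what governs survival. That requires a second solute at matched osmolality.

The other worries seem smaller. Fifteen minutes should be ample for water equilibration. Reading resazurin the next day allows temporary metabolic depression to pass and delayed death to appear. Detached cells will count as lost, which is appropriate for a monolayer, and identically handled isotonic wells will account for washing losses.

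Osmolality must then become volume. For an impermeant solute, relative volume is b plus (1 − b) times the ratio of isotonic to test osmolality, where b is the osmotically inactive fraction used in the optimiser. Volume changes little at high osmolality, so a small error there permits a much harsher exposure. A limit at half survival would also be far too permissive for a schedule that actually reaches it.

I would add sucrose to isotonic HEPES-buffered saline containing calcium and magnesium at pH 7.4, giving measured totals of 600, 900, 1,200, 1,600, 2,000 and 2,500 mOsm/kg, with a 300 control. As my one check, I would run a matching series made with added NaCl on the same plates, across three independent cultures. I would fit normalised survival against calculated volume for each solute and take the smallest volume at which the lower confidence bound stays above 90 percent in both. Agreement would support reuse, whereas divergence would mean using the larger volume and treating it as specific to the formulations tested. I am confident in this design, but unsure whether the curves will coincide.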